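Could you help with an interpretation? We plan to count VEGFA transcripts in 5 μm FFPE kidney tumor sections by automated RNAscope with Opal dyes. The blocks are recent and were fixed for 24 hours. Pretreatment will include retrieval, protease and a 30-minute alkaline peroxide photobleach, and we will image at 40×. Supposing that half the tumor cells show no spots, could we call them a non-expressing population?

Most people would ask about aged or overfixed tissue, but your blocks are new and conventionally fixed. I would look instead at the harsh step, scheduled early as though nothing built later could withstand it. Detection often needs only a small, durable remnant, so such protection can be needless. Spiders kept for years in 95% ethanol can still yield RNA sequences, probably because dehydration slows decay and overlapping fragments suffice.

Your durable remnant is the assembled probe and amplifier tree. Sparing it has a cost, because bleaching before hybridization impairs staining, probably through alkali damage to RNA. The evidence is qualitative, but your blank cells could be false negatives, so you couldn't draw that conclusion.

Move the bleach to after AMP3, before the first HRP reagent or dye. Rinse in PBS, then give 30 minutes on a white lightbox in fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS. Rinse thoroughly in sterile deionized water and wash buffer. Before scoring negatives, confirm that PPIB positive control counts match those on an unbleached adjacent section.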